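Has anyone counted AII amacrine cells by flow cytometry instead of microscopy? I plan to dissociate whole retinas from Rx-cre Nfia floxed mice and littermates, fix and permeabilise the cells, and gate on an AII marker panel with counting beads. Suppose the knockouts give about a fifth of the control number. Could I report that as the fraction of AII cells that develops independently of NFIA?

No. It would support a substantial loss, but your tube mixes fully deleted retina with retina that retains some protein. Rx-cre strips NFIA from large parts of the nasal side and leaves a scattering of positive cells in other regions. The AII cells surviving there are themselves NFIA-positive, likely through failure to recombine, and your gate would accept them. Put NFIA in the panel before you say anything about the remainder.

Dissociation also destroys position, so note which side is nasal and keep some retinas intact. The regional pattern is known from just one colony. To check yours, label wholemounts for NFIA and an AII marker, and normalise double-positive density in nasal, dorsal and ventral fields to the same places in littermates.

If nasal comes out lowest, I would first try counting it by itself in those wholemounts, using NFIA-free fields and position-matched controls, though an advantage over pooling isn't established. Central dorsoventral sections would miss that area. Use the cytometer for total loss, and report the survivors together with their NFIA status.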